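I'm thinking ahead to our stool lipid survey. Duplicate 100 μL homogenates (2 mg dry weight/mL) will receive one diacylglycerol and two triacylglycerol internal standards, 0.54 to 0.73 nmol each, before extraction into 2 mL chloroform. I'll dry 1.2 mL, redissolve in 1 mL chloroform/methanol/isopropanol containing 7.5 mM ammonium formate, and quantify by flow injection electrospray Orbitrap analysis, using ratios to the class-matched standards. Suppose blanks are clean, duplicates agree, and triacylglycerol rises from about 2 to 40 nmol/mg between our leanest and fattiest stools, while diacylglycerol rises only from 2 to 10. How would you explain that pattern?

Each aliquot holds 0.2 mg of stool, so the infused triacylglycerol runs from roughly 0.2 to 5 μM, and diacylglycerol reaches about 1.2 μM. Could suppression or saturation be flattening the diacylglycerol rise? Those concentrations are modest, and each standard sprays alongside its class, so suppression largely cancels in the ratio. Saturation would also flatten the more abundant triacylglycerol first, which is the opposite of your pattern.

That leaves composition. Triacylglycerol is intact dietary fat, whereas diacylglycerol is an intermediate that gets hydrolysed further, so they needn't rise together. Your fattiest stools really are richer in triacylglycerol relative to diacylglycerol, about 4:1 against 1:1, most likely because more fat escaped lipolysis.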